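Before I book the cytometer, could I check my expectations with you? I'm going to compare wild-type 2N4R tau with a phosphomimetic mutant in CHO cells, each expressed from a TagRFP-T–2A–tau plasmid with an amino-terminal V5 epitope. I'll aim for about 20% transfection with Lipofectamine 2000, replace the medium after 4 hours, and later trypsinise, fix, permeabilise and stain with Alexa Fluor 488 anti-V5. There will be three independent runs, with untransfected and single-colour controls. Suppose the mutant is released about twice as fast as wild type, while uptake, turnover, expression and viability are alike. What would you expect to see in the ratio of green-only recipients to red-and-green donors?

I'd expect the mutant's recipient-to-donor ratio to be roughly twice the wild type's, after subtracting background. The 2A leaves TagRFP-T behind in the donors, so green-only cells report transferred tau. With about four untransfected cells per donor and recipients still rare, doubling release should roughly double their number, though the exact factor depends on your gate.

Could V5 itself alter transfer? It would have to affect the two proteins differently to spoil the comparison, and it's only 14 residues, in the same position on both, so I see little reason for that. Use identical gates, compare within each of the three runs, and go ahead and book.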